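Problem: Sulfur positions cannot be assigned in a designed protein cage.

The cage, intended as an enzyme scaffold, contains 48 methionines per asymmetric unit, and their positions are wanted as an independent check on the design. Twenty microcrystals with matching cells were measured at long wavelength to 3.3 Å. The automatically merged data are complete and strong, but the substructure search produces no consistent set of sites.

Suspect the merge before the crystals. Routine scaling can leave errors that conceal sulfur's roughly 1% Bijvoet differences, regardless of multiplicity. Reprocess all consistently indexed, unmerged data with phenix.scale_and_merge, keeping Friedel mates distinct, to apply local scaling and anomalous weighting. Include crystals that show no signal alone, unless they are truly non-isomorphous. Support for this remedy is limited, so compare half-set anomalous correlations before and after, and repeat the search. If the signal is still poor, add low-dose data, aiming for multiplicity of several hundred and overall I/σ well above 100.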